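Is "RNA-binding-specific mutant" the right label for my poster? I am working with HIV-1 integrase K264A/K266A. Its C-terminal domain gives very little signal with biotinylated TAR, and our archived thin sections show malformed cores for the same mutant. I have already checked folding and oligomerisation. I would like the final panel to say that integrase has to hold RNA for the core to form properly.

Measure INI1/SMARCB1 binding beside RNA binding before using that label. This host protein needs the same residues, which folding and oligomerisation checks cannot reveal. Assay your domain against TAR and INI1 residues 183–304, below saturation in about 100 mM NaCl, and express each background-subtracted signal as a fraction of wild type. The label fits only if INI1 binding stays near normal. Expect similar losses of both, although evidence for this mutant covers only the isolated domain, so check by full-length pull-down. If both fall, your panel can implicate only the shared surface.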